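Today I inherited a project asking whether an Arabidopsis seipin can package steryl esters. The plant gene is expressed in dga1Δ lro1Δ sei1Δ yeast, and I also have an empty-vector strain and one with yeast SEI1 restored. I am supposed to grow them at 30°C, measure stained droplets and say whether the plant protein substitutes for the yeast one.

To see rescue, I need a substantial defect to rescue. With the meager droplets this background makes at 30°C, the empty vector will resemble restored SEI1, and an inactive plant protein could pass. I'll give all three strains 24 hours at 37°C, so that more steryl ester accumulates and seipin's absence becomes obvious. I'll compare size distributions only if the cultures are viable and stationary, the SEI1 strain gains droplets, and my controls separate clearly. I don't know whether the plant protein tolerates that warmth, so I'll check its abundance too.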